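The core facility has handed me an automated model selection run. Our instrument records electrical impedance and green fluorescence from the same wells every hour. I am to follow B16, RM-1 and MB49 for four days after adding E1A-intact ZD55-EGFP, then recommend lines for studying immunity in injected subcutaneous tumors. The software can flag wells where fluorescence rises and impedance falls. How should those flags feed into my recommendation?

These traces are still measures of reporter expression and cell loss, however often I sample them. B16 shows almost none of either with ZD55, even at 1,000 PFU per cell. All the same, it expresses E1A, its surface MHC I and CD80 go up, and its tumors respond strongly to injected virus in immunocompetent mice. An automatic filter would throw away the one model here that I already know is suitable.

So I will treat the flags as descriptions of culture behavior. I cannot extend the B16 pattern to RM-1 or MB49 without testing. A properly controlled E1A blot could catch entry that the instrument misses, but E1A has not been established as a guide to tumor response.

For those two lines I will request a small pilot in mice with intact immunity, noting that its advantage over other selection schemes is unmeasured. Tumors of about 80 mm³ will get five daily intratumoral doses of 7.5 × 10^8 PFU in 50 μL, with vehicle given to controls. I will recommend B16 now and add either line if its tumors respond.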